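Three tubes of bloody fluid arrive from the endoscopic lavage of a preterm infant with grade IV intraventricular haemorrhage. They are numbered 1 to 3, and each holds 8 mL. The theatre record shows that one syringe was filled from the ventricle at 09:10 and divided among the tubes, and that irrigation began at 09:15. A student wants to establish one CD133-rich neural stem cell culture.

**What would most people do first?** They would combine the tubes, spin at 370 × g for 10 minutes and plate the pellet in neural stem cell medium.

**When would combining samples be a mistake?** It would probably reduce purity if any tube held irrigation outflow, which grows into cultures much poorer in CD133-positive cells than the initial cerebrospinal fluid does.

**Should this student combine them?** Yes. All three came from one syringe filled before irrigation, so they hold the same undiluted fluid. The student should pool, spin and plate as usual.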